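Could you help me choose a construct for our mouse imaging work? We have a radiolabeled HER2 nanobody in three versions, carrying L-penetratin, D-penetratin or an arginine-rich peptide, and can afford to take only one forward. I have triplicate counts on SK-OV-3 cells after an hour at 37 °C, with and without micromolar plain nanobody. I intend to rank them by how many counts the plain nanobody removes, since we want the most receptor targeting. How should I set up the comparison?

Hold the ranking until you know how many counts the plain nanobody removes from cells without HER2. It can displace some receptor-independent binding of a peptide conjugate, and the amount may differ among peptides and stereoisomers. Your ranking could therefore reward stickiness.

1. Test every construct on parental and HER2-knockout SK-OV-3 cells, blocking half the wells of each line. Keep cell numbers, concentrations and incubation identical.
2. Include the peptide-free tracer. Expect nearly complete blocking on parental cells and little binding to the knockout.
3. Separate surface from internalized counts with a cold acid wash, and convert to percent of added activity.
4. For each construct, subtract the knockout's blocking drop from the parental drop. Rank on this value, carrying the errors of all four measurements. Divide by unblocked parental binding to compare specific fractions too.
5. Where blocked parental cells retain more than blocked knockouts, titrate the blocker on both and treat that rank as provisional.

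The adjustment is reasoned rather than validated, so do not let a narrow lead decide which construct goes into mice.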